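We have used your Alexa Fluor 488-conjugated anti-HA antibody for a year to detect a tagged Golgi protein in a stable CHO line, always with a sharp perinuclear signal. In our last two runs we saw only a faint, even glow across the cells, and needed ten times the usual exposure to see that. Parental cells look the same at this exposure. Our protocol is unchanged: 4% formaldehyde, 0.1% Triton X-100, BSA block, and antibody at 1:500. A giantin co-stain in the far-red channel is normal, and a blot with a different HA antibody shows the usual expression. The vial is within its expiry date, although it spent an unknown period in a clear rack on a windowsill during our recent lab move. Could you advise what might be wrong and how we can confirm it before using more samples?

The most likely cause is damage to the conjugate on the windowsill. Sunlight can bleach the dye, and heat can inactivate the antibody, regardless of expiry date. Your blot and giantin stain indicate that expression and sample preparation are fine, while the glow shared with parental cells is probably autofluorescence.

First, image any known bright green slide at its usual settings. If that is also dim, have the filters, light source and alignment checked, particularly if the microscope was moved.

If the green channel is fine, stain one spare coverslip with the suspect antibody at 1:500, followed by a red or far-red secondary against its host species, omitting the giantin stain. Golgi signal in the secondary channel alone means that the antibody still binds but its dye has bleached. No signal in either channel suggests that binding has been lost. Ideally, include a second coverslip with fresh conjugate or your other HA antibody, if validated for immunofluorescence. Should that also fail, try fresh fixative and an earlier cell passage.

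We recommend replacing the vial, as a higher concentration is unlikely to restore reliable staining. In the meantime, you can use whichever indirect stain works, although intensities will not be comparable with earlier runs. Please store the replacement in an opaque box at the datasheet temperature.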